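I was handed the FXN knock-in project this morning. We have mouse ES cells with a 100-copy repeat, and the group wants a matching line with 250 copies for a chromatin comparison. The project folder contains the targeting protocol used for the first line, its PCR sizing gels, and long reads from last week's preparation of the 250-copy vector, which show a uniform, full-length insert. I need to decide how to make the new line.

Do I need to lengthen the repeat inside the cells? That becomes worthwhile when longer vectors collapse. For FXN, I would then cut beside the tract with wild-type Cas9, since nicking may give nothing, and check a first plate because labs' results are mixed.

But our vector already holds all 250 copies intact. Hunting for rare expansions of unpredictable size would gain me nothing. I will target the parental cells with this preparation as usual, then confirm correct integration and repeat length by PCR and long reads.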